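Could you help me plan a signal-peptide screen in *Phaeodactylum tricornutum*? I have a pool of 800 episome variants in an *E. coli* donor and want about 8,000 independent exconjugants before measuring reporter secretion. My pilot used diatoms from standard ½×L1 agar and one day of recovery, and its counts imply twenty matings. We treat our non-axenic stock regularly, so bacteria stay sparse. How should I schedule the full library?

Ordinarily you would repeat the pilot twenty times, but that carries its less productive growth medium into the whole library. Recipients raised with 5% LB are about twice as plentiful and give about twice the exconjugants cell for cell. Around ten matings may suffice, and your sparse bacteria should not deter you.

1. Four days ahead, seed ½×L1 agar containing 5% LB and keep it illuminated at 18°C.
2. On mating day, rule out overgrowth by microscopy and suspend the diatoms at 5 × 10⁸ cells/mL.
3. Harvest donors at an OD600 of 0.8–1.0, resuspending each 50 mL in 600 µL SOC.
4. Combine 200 µL of each partner on the same agar for 90 minutes at 30°C in darkness.
5. Keep your one-day recovery, since a second day's extra colonies may include siblings.
6. Select for 7–10 days on ½×L1 with your marker's antibiotic.

The doubling has only limited support. Before fixing the number of matings, run both growth media at matched diatom density, then divide 8,000 by your new yield per mating.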